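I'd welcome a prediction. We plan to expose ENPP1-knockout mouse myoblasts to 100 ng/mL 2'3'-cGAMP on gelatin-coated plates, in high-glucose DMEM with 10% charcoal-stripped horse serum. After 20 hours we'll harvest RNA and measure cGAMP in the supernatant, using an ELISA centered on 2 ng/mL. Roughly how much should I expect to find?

The tempting prediction runs through an untested step: that a preparation depleted of small molecules still has all the enzymes it started with, in working order. Keeping most of the protein doesn't establish that for any one of them, and estimates built on it can be far off.

In your case, the argument would be that serum contains ENPP1, ENPP1 is a protein, and so almost no cGAMP will remain. But your cells lack the enzyme, which leaves that whole prediction resting on the stripped serum. If it is inactive, you'll overload the ELISA, and interpret your RNA as the aftermath of a brief exposure when the exposure never ended.

What is known comes from fetal bovine serum. A commercial charcoal-stripped product has been reported not to hydrolyze cGAMP, and in such medium most of a dose survives overnight unless the cells express active ENPP1. With no explanation for this, I can't promise the same of another species or stripping process. I suspect you may find close to 100 ng/mL, but a pilot will settle what your serum does.

Spike cell-free medium at that concentration, with ordinary fetal bovine serum medium alongside as a degradation control. Read time zero at 1:50, and the 20-hour samples at 1:50, 1:5 and neat. If your horse serum preserves nearly everything, wash the myoblasts free of growth medium before dosing and dilute their supernatants 1:50.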